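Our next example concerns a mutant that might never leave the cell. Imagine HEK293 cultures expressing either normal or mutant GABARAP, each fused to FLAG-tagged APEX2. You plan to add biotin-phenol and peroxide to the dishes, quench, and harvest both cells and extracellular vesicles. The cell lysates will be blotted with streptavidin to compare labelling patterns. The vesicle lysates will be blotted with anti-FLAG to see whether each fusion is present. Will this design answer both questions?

It will. Treating such cultures on the dish leaves the vesicles without detectable biotinylation, and that matters whenever you want to measure biotin in vesicles. For that purpose you pellet them before labelling. But look at what detects our vesicle sample. The antibody recognises FLAG, which is part of the fusion whether or not any labelling takes place. We only need biotin in the cells, and they label well on the dish. So treat the cultures as planned, then use streptavidin on the cell lysates and anti-FLAG on the vesicles.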